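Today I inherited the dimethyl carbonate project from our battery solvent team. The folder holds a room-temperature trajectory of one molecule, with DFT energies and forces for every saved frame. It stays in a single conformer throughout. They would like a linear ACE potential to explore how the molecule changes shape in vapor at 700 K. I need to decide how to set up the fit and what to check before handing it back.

The usual first move would be to subtract the average energy and keep whichever fit has the smallest held-out error. It is tempting, since a constant has no gradient. But changing the constant before fitting changes what the interaction terms must represent. They vanish for separated atoms, so I would be claiming that this molecule is no more stable than its atoms. That can distort even an intact methoxy rotation into a downhill slide. My held-out frames all sit in one basin and would probably favor that model slightly.

So my priority is the reference. I will calculate E0 for each isolated element, in its ground spin state, with the team's exact DFT settings. My targets become E_total − 3E0(C) − 6E0(H) − 3E0(O), and I should see several negative eV per atom. I will freeze the one-body terms at E0 and fit energies with forces, with centering and the intercept disabled. I must read how the code handles references, since it needs raw totals if it subtracts them internally.

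Hot molecules make closer contacts, so the many-body basis gets an inner cutoff, with a low-degree pair basis providing repulsion.

For the coefficients c, I will minimize ‖Ψc − t‖² + λ‖Γc‖², where Ψ and t are my weighted design matrix and targets. Each diagonal entry of Γ will be Σ(n^p + l^p) over that function's radial and angular indices. To settle λ and p, I need validation errors and a few DFT torsion and stretch scans reaching past the data. I will tolerate higher force errors to lose spurious dips.

Finally, I will try scans I did not tune on, run the potential at 700 K and send snapshots back through DFT. The case for atomic references rests on sparse scan evidence, so I cannot assume success in hot dynamics. Force errors could easily double or worse, and I should budget for hotter training frames.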